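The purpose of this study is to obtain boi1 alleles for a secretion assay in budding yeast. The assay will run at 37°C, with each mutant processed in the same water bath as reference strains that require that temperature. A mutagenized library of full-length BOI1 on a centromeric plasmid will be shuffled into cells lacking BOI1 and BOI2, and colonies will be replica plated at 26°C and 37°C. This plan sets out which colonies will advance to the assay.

Selection will rest on the two planned temperatures. An intermediate plate matters when the goal is to find conditional alleles generally, or to declare a strain free of temperature sensitivity, because certain plasmid-borne, full-length boi1 alleles in the BY4741/2 background fail at 35°C while growing at 26°C and 37°C. Our assay is fixed at 37°C. An allele that recovers there would be useless for it, so passing over such alleles costs this study nothing.

Replicas will be scored after two days. A colony will count as a candidate if it grows at 26°C and fails at 37°C. Candidates will be picked from the cooler plate and retested as dilution spots beside wild type at the same two temperatures. Their plasmids will then be recovered and reintroduced into the starting strain to confirm that the defect follows the plasmid.

Colonies that grow on both plates will be recorded simply as growing at 37°C. Confirmed mutants with the best growth at 26°C and the clearest failure at 37°C will advance to the secretion assay.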